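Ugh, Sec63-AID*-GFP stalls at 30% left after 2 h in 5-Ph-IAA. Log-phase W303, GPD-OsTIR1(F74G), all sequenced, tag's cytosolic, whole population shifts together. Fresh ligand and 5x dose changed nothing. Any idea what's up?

My best bet is too much TIR1. The very strong GPD promoter can leave more target behind than the moderate ADH1 promoter, possibly because excess receptor occupies the degron and the ubiquitin ligase separately instead of bridging them. Sec63 needs extracting from the ER membrane, but with moderate receptor it can still fall by over 90% within an hour. Your checks largely exclude ligand, mutations and nonresponding cells.

Replace the GPD construct with a single copy of ADH1-OsTIR1(F74G) and compare the strains at 0, 30, 60 and 120 minutes, since excess receptor may not explain the whole 30%. Try 0.5 µM 5-adamantyl-IAA alongside your ligand.

Meanwhile, a quick test is to treat for two hours, add cycloheximide at 100 to 200 µg/ml with ligand still present, and blot at 0, 30 and 60 minutes. Probe for GFP, keep the whole membrane, and heat samples at 50 to 65 °C, since boiling can aggregate membrane proteins.

1. If full-length protein persists, and does so with ADH1 too, you may have a resistant pool, shielded within the Sec complex. Try a longer flexible linker, a triple degron, or putting AID* at the very end, after GFP. Keep the tag C-terminal, because the N terminus is luminal.
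2. If the full-length band now disappears, synthesis was balancing slow degradation. If ADH1 doesn't fix that, add transcriptional shutoff with a Tet-off or MET3 promoter, repressing an hour or two before ligand.
3. If full-length protein is already gone and you see a band near 27 kDa, or nothing, your 30% is free GFP or autofluorescence, and depletion is fine. Check this first if the number came only from flow cytometry. W303 with ade2 is notably autofluorescent, so add extra adenine and subtract an untagged control.

Have a look under the microscope too. Remaining nuclear and cortical ER rings point to membrane-bound Sec63, whereas a diffuse or vacuolar glow suggests a fragment or background.

Before rebuilding, see whether you already have the phenotype you need by blotting for untranslocated prepro-CPY or prepro-alpha-factor (the latter in MATalpha cells). Strong precursor accumulation may make the remainder irrelevant. If it is weak, I would swap the TIR1 promoter first. Should that fail, combine the improved tag and promoter shutoff in one rebuild, keeping sec63-1 at 37 °C as the fallback.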